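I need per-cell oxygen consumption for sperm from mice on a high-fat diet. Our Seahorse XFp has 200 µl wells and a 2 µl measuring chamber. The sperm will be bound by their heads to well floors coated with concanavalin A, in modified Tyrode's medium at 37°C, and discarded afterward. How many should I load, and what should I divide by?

A chamber so much smaller than its well raises the question of which cells get measured. For the volume ratio to matter, cells must be distributed through the liquid. Free-swimming sperm are, so only 1% contribute, and they call for about eight million per well and normalization to the number in 2 µl.

Yours, however, are bound to the floor, which is where the chamber forms. Lowering the probe displaces medium and leaves the cells underneath it. Applying the 1% correction would inflate your per-cell rates about 100-fold.

Use the ordinary attached load of around one million sperm per well, and divide each blank-corrected rate by the number attached in that well.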